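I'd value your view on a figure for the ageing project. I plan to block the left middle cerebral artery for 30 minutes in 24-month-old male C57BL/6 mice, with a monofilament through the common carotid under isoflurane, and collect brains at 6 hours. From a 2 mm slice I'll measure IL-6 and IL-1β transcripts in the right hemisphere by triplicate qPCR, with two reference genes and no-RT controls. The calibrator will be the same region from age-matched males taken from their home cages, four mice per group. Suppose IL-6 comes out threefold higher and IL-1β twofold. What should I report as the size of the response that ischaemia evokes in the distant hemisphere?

You couldn't report a size for the ischaemic response from this design. You would have threefold and twofold increases after anaesthesia, surgery and occlusion combined, relative to untouched mice.

What I keep coming back to is that the home-cage animals skip the isoflurane, the neck dissection and the carotid manipulation. Could those alone account for your numbers? Surgical injury sends inflammatory signals to both hemispheres within hours, and microglia in a 24-month-old brain tend to respond strongly. Six hours is well within that window, and two- to threefold is a modest change for such inducible transcripts. So the operation could plausibly explain some or all of it, and your reference genes and no-RT controls can't separate the two.

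I'd add age-matched shams with the same anaesthesia time, vessel handling, analgesia and warming, but without advancing the filament to occlude. Report stroke relative to sham at six hours, with a confidence interval, and use more than four per group if you can. The home-cage mice will then show what surgery contributes.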